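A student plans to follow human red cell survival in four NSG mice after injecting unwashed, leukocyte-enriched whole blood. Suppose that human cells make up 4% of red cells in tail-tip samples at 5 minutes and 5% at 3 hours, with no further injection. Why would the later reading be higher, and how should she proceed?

1. What is wrong with the usual practice of setting the first bleed to 100%?

It gives 125% survival. With this product, frequencies can rise for 2–4 hours, so that bleed cannot represent full recovery.

2. Is the reason known?

No. Sequestered cells may reenter the blood, or temporary aggregates or poor tail perfusion may depress the first count.

3. What should she do next?

She should skip the half-life and try leukoreduced packed cells, which fall without rebound. Because some disappear before 5 minutes, she should start sampling at 2 minutes and report both raw and normalized frequencies.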